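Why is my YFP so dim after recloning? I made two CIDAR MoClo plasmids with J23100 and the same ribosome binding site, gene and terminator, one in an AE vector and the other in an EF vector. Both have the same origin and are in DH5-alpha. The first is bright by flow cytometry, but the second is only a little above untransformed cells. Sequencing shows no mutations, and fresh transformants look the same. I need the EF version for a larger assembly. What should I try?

The likely cause is the four-base scar ahead of your promoter, which RNA polymerase contacts. J23100 is roughly a dozen times weaker behind E than behind A, so picking more colonies will not help. Keep it behind A if possible. Otherwise, insert 36 random bases between E and the promoter, screen about two 96-well plates by cytometry, and choose clones matching your AE plasmid. Retest and sequence them, then verify the final assembly. Do not substitute one designed "neutral" spacer, because such spacers change expression unpredictably too.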